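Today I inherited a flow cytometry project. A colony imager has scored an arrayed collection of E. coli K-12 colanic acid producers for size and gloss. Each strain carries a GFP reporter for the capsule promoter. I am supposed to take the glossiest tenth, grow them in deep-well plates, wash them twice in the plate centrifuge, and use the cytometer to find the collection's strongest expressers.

I see two places where I could lose the winners. The imager is the bigger worry, because large, glossy colonies may just be good at shedding polymer. A much stronger expresser could hold its capsule on the surface and miss the cutoff. Picking the dull colonies would be no safer, since a link between activation and anchoring is only a hypothesis. I need to measure the whole collection.

The washes come next. Anchored capsule can keep cells from settling, and I would aspirate them before the cytometer ever saw them. I will dilute cultures directly into running buffer. To see which strains are affected, I can spin 1 ml for 10 minutes at 3,300 × g and calculate the fraction of starting turbidity left at mid-depth.

I will keep the medium and temperature the same as for the imaged plates, and read both growing and stationary cultures. Then I will verify the brightest strains by RT-qPCR of *wza* and *rprA* from unspun samples, scaled to 16S rRNA and the parent. Gloss will stay in my spreadsheet as a description only.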